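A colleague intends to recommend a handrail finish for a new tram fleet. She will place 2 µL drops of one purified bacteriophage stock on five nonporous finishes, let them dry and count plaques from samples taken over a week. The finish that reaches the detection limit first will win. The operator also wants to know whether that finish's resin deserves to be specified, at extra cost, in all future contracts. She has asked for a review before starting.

Most people would begin as she does, with the same drop on everything. That is right for asking what becomes of a splash, since spreading is then part of a finish's performance. Paying for a particular resin takes more evidence, because the same drop covers more area on a more wettable finish.

On plain glass, purified influenza virus and feline calicivirus remain detectable for a time set by infectious units per wetted area. A dose spread ten times as thinly lasts about a fifth as long, with no change of material at all. She should be prepared for similar behavior from phage on handrails, and test for it as follows.

1. Photograph drops on all five finishes with a scale in view, and note how long they take to dry. Report concentration × volume / wetted area for each. If the footprints are alike, her design can stand.
2. Otherwise, take the finishes with the largest and smallest footprints. Give each her original drops and a second set at concentration = target density × footprint / drop volume. Twice the footprint needs twice the concentration. Drying times can still differ.
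3. Rinse some pieces immediately after drying and compare the fractions recovered, so that phage left on the surface is not counted as killed.
4. Keep the others at 25 °C and 50% relative humidity, sampling from deposition until no plaques appear.
5. Regress log titer on log time without the zero point. Compare the times at which the curves meet one detection limit, with confidence intervals.
6. Use this pair to decide whether matching all five is worthwhile.

An advantage that vanishes on matching gives no reason to prefer that resin over another that spreads drops as well. One that persists with equal recovery reflects drying or the material, and still does not single out resin chemistry. She should rank splash performance from her original drops and withhold the contract recommendation until the paired test is done.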